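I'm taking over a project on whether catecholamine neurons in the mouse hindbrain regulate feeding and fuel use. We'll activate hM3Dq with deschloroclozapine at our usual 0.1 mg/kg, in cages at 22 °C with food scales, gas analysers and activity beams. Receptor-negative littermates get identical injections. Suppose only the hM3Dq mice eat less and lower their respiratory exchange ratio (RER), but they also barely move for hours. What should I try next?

Most people would suspect sedation by the ligand, but that should also affect the littermates.

I'm more struck that our stimulus strength comes from habit. Past some level, exciting a pathway may stop giving more of the same response and put the animal into another condition altogether. Any particular behaviour can then decline simply because everything has.

In my case, the stillness could signal a general metabolic slowdown, which would cut eating and shift fuel towards fat. I'd be overestimating the cells' specific influence on both. Stillness alone wouldn't establish that, so I need to know whether the mice cool and spend less energy.

There is reason to look. The routine 1 mg/kg of clozapine N-oxide can overdrive hM3Dq-bearing BDNF neurons in the brainstem, probably causing a torpor-like state, and coming down to about 0.03 mg/kg retains the feeding and RER effects without detectable suppression. I can't transfer those numbers to another ligand and cell type, but I can borrow the roughly thirtyfold range. I'll compare vehicle with our full dose, a third, a tenth and a thirtieth, going lower if necessary. Each gets hourly expenditure traces and temperatures before dosing and after 2 and 24 hours. I'll draw conclusions about feeding and fuel from the weakest effective dose that leaves both normal, or report the effects together if they won't separate.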